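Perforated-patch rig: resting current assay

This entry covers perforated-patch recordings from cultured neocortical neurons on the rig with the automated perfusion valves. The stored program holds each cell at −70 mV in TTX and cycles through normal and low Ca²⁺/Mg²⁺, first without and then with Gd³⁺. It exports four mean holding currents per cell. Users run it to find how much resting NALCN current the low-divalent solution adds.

Simply subtracting these holding currents can understate NALCN, because low divalents may also activate an opposing, voltage-dependent current that Gd³⁺ blocks.

1. Program steps spanning −100 to −50 mV in every solution, since one voltage cannot reveal cancellation.
2. Compute D = (low − normal) − (low with Gd³⁺ − normal with Gd³⁺). Reversal far below 0 mV exposes contamination.
3. If contaminated, report 0.7 × D(−100) beside D(−70). This rescales the cleanest reading by driving force.
4. Label it approximate, never a maximum. Expressed NALCN can lose conductance when hyperpolarized, which would make this ohmic scaling read low.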